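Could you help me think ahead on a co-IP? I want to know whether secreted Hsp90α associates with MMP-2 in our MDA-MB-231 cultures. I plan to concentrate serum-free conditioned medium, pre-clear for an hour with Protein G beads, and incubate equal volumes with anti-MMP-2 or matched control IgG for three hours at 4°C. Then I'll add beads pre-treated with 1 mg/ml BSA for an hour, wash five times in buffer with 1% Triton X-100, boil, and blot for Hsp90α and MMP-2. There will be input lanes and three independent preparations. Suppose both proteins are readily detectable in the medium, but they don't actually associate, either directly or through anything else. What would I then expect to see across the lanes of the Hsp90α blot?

Co-IP grew up on soluble cell extracts, and it relies on proteins staying dispersed and on weak background binding washing away. Concentrated serum-free medium should largely meet those conditions, with little competing immunoglobulin or albumin. Still, Hsp90α is a chaperone, so I wonder whether it could stick to beads, antibody or the precipitate itself.

Binding to beads or IgG should be reduced by pre-clearing, BSA blocking and five Triton washes, and whatever survives should appear similarly in both pull-downs. To mislead me, Hsp90α would have to favour the anti-MMP-2 precipitate in all three preparations. That would take antibody cross-reactivity or substantial trapping in aggregates, and nothing here suggests either. Hsp90α generally holds unfolded proteins weakly, so incidental contacts are unlikely to survive this washing.

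I also consider antibody bands, but after reduction the heavy and light chains run near 50 and 25 kDa, well below Hsp90α.

I would therefore expect a clear band near 90 kDa in the input, and either nothing or a similarly faint trace in the control IgG and anti-MMP-2 lanes, with no reproducible enrichment. The MMP-2 blot should show recovery specifically with anti-MMP-2, confirming that the precipitation worked.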